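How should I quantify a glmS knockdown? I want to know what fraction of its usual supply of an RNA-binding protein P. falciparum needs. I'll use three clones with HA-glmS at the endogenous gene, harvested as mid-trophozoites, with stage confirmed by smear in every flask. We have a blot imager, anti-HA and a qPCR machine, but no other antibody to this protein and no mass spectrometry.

Best answer. Stage differences are the familiar source of false expression changes, and your matched harvests deal with those. The less obvious difficulty is that your handiest detector sees only modified cells. When the label arrives with the alteration, it can never reveal what the alteration did.

Anti-HA would thus make untreated clones your standard by default. If they overproduce the protein, you'll overstate the depletion and underestimate the parasite's needs.

The insertion itself can lift expression enough that a 70% knockdown leaves roughly three quarters of wild type. Why, and at how many loci, is unknown. Check yours by RT-qPCR within the unaltered coding region, on parent and clones, each with and without glucosamine. Use three biological replicates, correct for primer efficiency, and normalise to a reference gene. Report untreated clone over untreated parent, treated over untreated clone, and their product, stating that RNA is only a proxy for protein. Then judge growth in all four arms against that product.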